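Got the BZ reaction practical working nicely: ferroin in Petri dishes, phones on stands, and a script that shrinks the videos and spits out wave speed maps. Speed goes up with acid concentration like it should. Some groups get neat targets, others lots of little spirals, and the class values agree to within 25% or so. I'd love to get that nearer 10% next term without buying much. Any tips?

My best bet is that you're mixing two kinds of wave. Spirals fire at short periods, so each front runs into incompletely recovered solution and travels more slowly than widely spaced target rings. You can check with this term's videos by plotting speed against wave period at one acid concentration. If the spiral groups sit low, that's your main source of scatter.

I'd make these changes, in this order:

1. Get everyone measuring targets. Spirals come from broken fronts, so use clean, unscratched dishes, cover them, and don't move them after pouring. If spirals take over, swirl until uniform and restart. Touching the layer with a silver wire for a few seconds usually starts a circular wave. Measure the outermost front, away from walls and collisions.

2. Record the solution temperature. Speed changes by several percent per degree, so dilute the acid the day before, let stocks reach room temperature, and keep dishes off warm lamps.

3. Standardise the mixture. Use shared stocks, pipette a fixed volume to give a depth of about 1 mm (roughly 6 mL in a 9 cm dish), and level the dish. Film at a fixed time after mixing, say 5 to 10 minutes, because speed drifts as reagents are consumed.

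4. Check the shrinking step. Tight spirals suffer first when pixels or frames are dropped, and may read too fast if fronts heading different ways get averaged together. Keep at least ten pixels per wavelength and ten frames per period, and compare one spiral video's results at a few shrink factors with a kymograph from the original. If they disagree, fix this first.

5. Calibrate every video. Put graph paper under the dish, keep the phone parallel to it, and lock focus and exposure. Avoid automatic time-lapse modes, which can change the frame interval.

Before term, run five dishes yourself at one concentration to see the best agreement you can expect. If students still miss 10%, have each group average three runs, and keep the spirals as an extension on dispersion.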